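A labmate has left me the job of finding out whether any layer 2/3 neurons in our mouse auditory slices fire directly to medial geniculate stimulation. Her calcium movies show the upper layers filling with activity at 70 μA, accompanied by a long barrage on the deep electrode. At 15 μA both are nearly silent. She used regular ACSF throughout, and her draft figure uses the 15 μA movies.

I cannot trust that silence. The barrages are UP states, which often ignite with less current than direct spiking requires, so dodging them can lose real targets. The evidence is modest, so I will step through currents while patching. For mapping, I need a current that consistently evokes barrages in regular ACSF but none with 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. Once the early field potential proves intact, I will image in that solution. It raises spike threshold, so even an empty map cannot exclude direct responders.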